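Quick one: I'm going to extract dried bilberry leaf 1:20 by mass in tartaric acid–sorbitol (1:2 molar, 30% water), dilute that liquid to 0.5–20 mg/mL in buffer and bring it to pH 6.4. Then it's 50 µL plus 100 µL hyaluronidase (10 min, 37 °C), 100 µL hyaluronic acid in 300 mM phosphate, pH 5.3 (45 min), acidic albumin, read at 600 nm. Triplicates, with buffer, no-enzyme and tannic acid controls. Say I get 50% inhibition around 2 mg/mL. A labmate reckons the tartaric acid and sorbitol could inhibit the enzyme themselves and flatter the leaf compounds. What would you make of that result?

If this result proved misleading despite good controls, solvent carryover would be the first place to look, since none of your controls contains it. At 2 mg/mL of extraction liquid, you have roughly 1.4 mg/mL of tartaric acid plus sorbitol, or 2.7 mM and 5.4 mM respectively. These fall to about 0.9 and 1.8 mM with the enzyme, then 0.5 and 1.1 mM once substrate is added.

To halve activity at those levels, either would have to be a reasonably specific inhibitor. Sorbitol is benign to proteins at far higher concentrations. Tartaric acid's obvious route is acidification, which you have removed by adjusting the pH, and the roughly 120 mM phosphate from the substrate solution swamps its contribution to buffering and ionic strength. Your labmate's mechanism is therefore unlikely to matter here. A leaf-free solvent dilution, neutralised the same way, would document that cheaply.

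The other thing your controls miss is haze from leaf tannins binding albumin. Extra turbidity would look like undigested hyaluronic acid, and hence inhibition. However, your sample represents only about 0.1 mg of leaf per mL, so each reaction receives roughly half a microgram of phenolics if the leaf yields 10%. That is unlikely to supply half the turbidity range, though an extract blank without substrate is useful at the top doses.

I would read this as real inhibition by bilberry leaf constituents, probably polyphenols. Report an IC50 of about 2 mg/mL of liquid extract as added, equivalent to 0.4 mg/mL in the 250 µL reaction, or roughly 20 µg/mL in dry leaf equivalents.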